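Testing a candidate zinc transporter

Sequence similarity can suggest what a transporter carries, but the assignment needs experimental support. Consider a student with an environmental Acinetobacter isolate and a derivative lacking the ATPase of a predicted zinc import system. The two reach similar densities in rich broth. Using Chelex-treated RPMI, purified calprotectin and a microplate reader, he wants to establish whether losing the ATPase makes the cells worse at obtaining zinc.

A growth comparison reveals a transporter's contribution best when its substrate is the only limiting nutrient. Simply adding calprotectin to stripped medium restricts two nutrients, zinc and manganese. Wildtype then falters despite its transporter, and the difference between strains can vanish.

The central experiment therefore uses 25 µM manganese without added zinc, in medium replenished with calcium, magnesium and iron. Calprotectin is varied from 0 to 400 µg/mL. Each 24 µg/mL sequesters about 1 µM manganese, so a surplus persists throughout.

Companion series receive both metals, neither, or 25 µM zinc alone. Once the curves have been inspected, density at 10–12 hours is expressed relative to the corresponding culture without calprotectin. The informative pattern is a mutant disadvantage under manganese alone that zinc removes. Recovery with zinc is ambiguous in isolation, since zinc also blocks manganese capture. TPEN sensitivity in rich medium, reversed by zinc and complementation, provides confirmation.

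The design has limited support and has not worked uniformly across laboratories. Check it in each new isolate by piloting manganese tolerance, dose range and reading time.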